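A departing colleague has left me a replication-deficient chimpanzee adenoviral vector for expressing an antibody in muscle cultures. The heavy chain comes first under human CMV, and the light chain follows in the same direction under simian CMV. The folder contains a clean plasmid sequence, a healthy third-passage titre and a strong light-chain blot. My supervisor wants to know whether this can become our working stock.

Nothing in that folder shows that the virus still carries the heavy chain. Using promoters from different viruses looks reassuring, but these two are relatives, and about 61% identity can still permit recombination. By passage three, almost every genome could have just one hybrid promoter and the light chain. That would fit both the blot and the titre.

The evidence behind this worry is slim, so I need a direct measurement. I will map that deletion and choose enzymes that free the heavy-chain gene, then compare purified viral DNA with plasmid. Unexpected bands or a weak heavy-chain fragment against the backbone would indicate loss. By qPCR, (heavy chain/backbone in virus) divided by (heavy chain/backbone in plasmid) tells me the largest share that could be intact.

If that share is low, I will move the light chain to EF1α, give the cassettes different polyadenylation signals and retest after amplification. Both chains must be made in one cell, so an unrelated promoter suits us better than separate vectors, even if expression drops.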